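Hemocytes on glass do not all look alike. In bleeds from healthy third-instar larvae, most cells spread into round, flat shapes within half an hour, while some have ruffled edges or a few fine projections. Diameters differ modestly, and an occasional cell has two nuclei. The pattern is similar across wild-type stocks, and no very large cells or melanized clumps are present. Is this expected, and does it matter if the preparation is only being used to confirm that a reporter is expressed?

Yes, this is expected, and it doesn't matter for confirming reporter expression. About 90 to 95% of hemocytes in a healthy third-instar larva are plasmatocytes, which vary in size, ruffling and projections as they attach and spread on glass. An occasional binucleate cell is unremarkable. The absence of very large, flat cells (lamellocytes) and melanized clumps, together with the consistency across stocks, suggests the larvae have no substantial immune activation.

Go ahead with the preparation as it is. Image a reporter-negative bleed at the same settings to exclude autofluorescence, and add a nuclear stain so that unlabelled cells are easy to see. Well-spread cells can look dimmer than rounded ones simply because they are thinner.

If the reporter is specific to crystal cells, look promptly or fix early, since these can rupture soon after bleeding. A lamellocyte reporter should be essentially negative in these larvae and would need a positive control, such as wasp-infected animals.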